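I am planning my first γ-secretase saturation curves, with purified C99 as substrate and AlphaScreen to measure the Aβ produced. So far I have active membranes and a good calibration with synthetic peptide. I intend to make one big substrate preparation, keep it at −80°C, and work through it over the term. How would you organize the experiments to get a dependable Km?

Purify C99 for every run and use it immediately. Limited evidence suggests that freezing, especially beyond a week, preserves activity at saturation but produces scatter, lags or steps at low substrate, probably through aggregates bridging the beads. Your synthetic calibration cannot reveal this.

Test real low-substrate reactions by diluting them serially against C99-matched standards. Measured concentration multiplied by dilution factor should hold steady within replicate error. If no range does, prepare new substrate. Estimate apparent Km only from data that pass, using v = Vmax[S]/(Km + [S]).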